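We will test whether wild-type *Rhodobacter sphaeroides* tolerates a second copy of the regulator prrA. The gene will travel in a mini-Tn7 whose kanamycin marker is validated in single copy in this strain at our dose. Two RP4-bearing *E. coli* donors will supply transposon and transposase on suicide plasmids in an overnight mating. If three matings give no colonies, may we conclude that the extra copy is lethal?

Review: Overly harsh selection is the obvious concern, but the marker is validated at this dose and copy number. My objection is that absence is being read as a phenotype without a known rate of success. Whenever a construction method can fail by itself, harmless and harmful constructs give the same blank, and repeating it doesn't separate them.

Triparental Tn7 delivery can produce no colonies in wild-type *R. sphaeroides*, even with RP4 in both donors. The authors could therefore declare prrA dosage lethal when the gene had never been inserted.

They should add a fourth, counterselectable strain carrying the conjugal helper pEVS104, which recovers integrants for reasons still unknown. Since their argument needs good counts, they should also express tnsABCD in the recipient beforehand from a curable pBBR1 plasmid, which raises recovery substantially. They should then deliver the empty transposon and the prrA version side by side, dividing resistant colonies by viable recipients for each. Only plentiful, PCR-confirmed empty insertions alongside a reproducible lack of prrA insertions would suggest that the copy is harmful.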